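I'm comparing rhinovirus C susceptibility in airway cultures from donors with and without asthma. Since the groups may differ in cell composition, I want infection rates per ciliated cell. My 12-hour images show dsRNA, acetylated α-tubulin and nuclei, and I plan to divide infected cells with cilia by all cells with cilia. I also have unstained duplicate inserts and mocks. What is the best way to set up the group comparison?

First stain your duplicates with FOXJ1 added. Infected ciliated cells can shed their apical tubulin signal by 12 hours yet retain FOXJ1. Your ratio would drop those cells, making heavily damaged cultures look resistant. For each donor, divide cells positive for both dsRNA and FOXJ1 by all FOXJ1-positive cells, using thresholds from matched mocks. Compare these donor values between groups, and treat tuft loss as a separate outcome. Not every lab sees this effect, so check in both groups whether infected FOXJ1-positive cells lack tufts more often than their mock counterparts.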